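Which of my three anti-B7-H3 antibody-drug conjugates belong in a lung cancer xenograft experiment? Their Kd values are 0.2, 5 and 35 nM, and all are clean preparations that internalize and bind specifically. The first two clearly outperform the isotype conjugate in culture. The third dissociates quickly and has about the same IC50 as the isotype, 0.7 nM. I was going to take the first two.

Viability curves reveal targeting only if the antibody binds before background killing takes over. At 0.7 nM, your third candidate's occupancy, C/(C + Kd), is about 2%, ignoring avidity. It could fail any selectivity cutoff and still win in mice.

Take all three, since they bind and internalize. Include isotype, match molar doses and drug loading, and make threefold dose reductions until responses differ. Measure clearance over at least three weeks and regrowth over six to seven. Evidence is too sparse to predict the winner, so choose whichever gives tolerable, lasting control at low dose.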